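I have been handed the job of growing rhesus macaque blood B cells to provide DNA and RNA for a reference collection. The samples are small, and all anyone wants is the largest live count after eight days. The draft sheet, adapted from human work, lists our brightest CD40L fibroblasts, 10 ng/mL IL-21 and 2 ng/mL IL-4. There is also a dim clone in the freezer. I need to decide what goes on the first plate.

I should make IL-21 alone my starting condition. The sheet assumes that extra signals help, but human B cells on these feeders with IL-21 can survive and multiply less well with merely 1 ng/mL IL-4, especially when CD40L is abundant on each fibroblast. If I needed IgE, I would accept some loss and seed lots of dim feeders, but I only need cells.

I cannot assume macaques behave identically. I will therefore test both clones with and without IL-4, in replicate across several animals, and let day-eight viability and absolute live counts decide.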